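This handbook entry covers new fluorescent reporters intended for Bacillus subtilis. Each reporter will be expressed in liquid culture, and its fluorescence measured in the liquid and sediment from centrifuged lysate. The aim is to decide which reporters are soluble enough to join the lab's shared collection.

In E. coli, bright reporters can be largely insoluble, and bench experience is that sonication can disguise this. Findings vary between labs, and Bacillus is a different host, so check locally.

1. Grow matched replicates, including empty-vector cells for background and a soluble control to reveal poor lysis.
2. Split the control and several reporters. Sonicate one half, and rock the other for 15 minutes in B-PER detergent at 4 mL per gram of wet cells. Splitting keeps culture differences out of the comparison.
3. Spin everything above 20,000 × g for 10 minutes, and resuspend pellets to the supernatant volume so that readings are comparable.
4. Calculate supernatant/(supernatant + pellet) from linear, background-subtracted readings. If the control extracts poorly, improve lysis throughout, because intact cells also pellet.
5. Examine any gain from sonication by size-exclusion chromatography of both supernatants. Extra fluorescent aggregates favor B-PER, whereas extra normal-sized protein suggests that it under-extracts.
6. Unless this check argues against it, rank provisionally with B-PER alone. Confirm finalists by size exclusion before adding them, since extracts can still contain aggregates.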